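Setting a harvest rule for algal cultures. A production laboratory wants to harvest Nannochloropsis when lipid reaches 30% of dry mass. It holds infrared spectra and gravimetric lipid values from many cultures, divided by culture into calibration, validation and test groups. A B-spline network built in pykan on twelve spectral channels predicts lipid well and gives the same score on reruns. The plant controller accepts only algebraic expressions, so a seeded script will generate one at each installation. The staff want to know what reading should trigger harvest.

The trigger depends on the error of the particular expression installed. Regenerating it at each installation is unsafe, because converting splines to elementary functions can apparently amplify floating-point differences. Identical scripts may deliver nearly identical equations or useless ones. Establish one saved equation first.

1. Immediately before converting, feed the complete calibration group through the pruned network. Otherwise pykan may work from one cached mini-batch. After converting, refit all constants together for about 200 steps with no sparsity penalty. These precautions can help but do not abolish failures.

2. Train about ten seeds. For at least three, including the poorest and the intended choice, repeat the whole run about six times, both within a process and after restarting. Check that the network reproduces, which assigns the remaining spread to conversion. Write every equation to disk at once.

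3. On validation cultures, note network accuracy, printed-equation accuracy, number of terms and fidelity, F = 1 − Σ(e − n)²/Σ(n − mean(n))², with e the equation's predictions and n the network's. F separates bad copying from bad modelling.

4. Reject F below roughly 0.5 and log a failure. Examine lipid errors among the survivors too. The cutoff is tentative and the evidence limited, so rely on your own failure rate.

5. Also train with Chebyshev, power or Gaussian radial edges, which need no conversion. This is especially worthwhile with individual channels, where conversion tends to be less faithful than with latent scores. Cross-validate the basis, seed before initialising, and scale inputs to [−1, 1] by training ranges, clipping and flagging excursions. The formula may be longer.

6. Commit to an equation before testing. Document its coefficients, seed and test score, with medians, ranges and failure counts kept apart for repeats and for seeds.

Finally, set the trigger above 30% by a margin covering that equation's held-out overpredictions near the target, and install that exact expression everywhere.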